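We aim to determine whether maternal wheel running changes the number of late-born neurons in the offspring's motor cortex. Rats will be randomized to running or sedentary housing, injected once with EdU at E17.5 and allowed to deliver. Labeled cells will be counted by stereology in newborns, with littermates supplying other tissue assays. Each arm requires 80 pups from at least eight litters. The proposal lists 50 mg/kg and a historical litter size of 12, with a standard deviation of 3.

The proposed dose will be amended to 25 mg/kg in both arms. Higher doses of EdU can lower the number born after just one injection, even late in gestation. Randomization does not prevent this, as both arms could fall short of the historical yield. Extra dams would replace missing pups without removing the cause, whereas 10 to 25 mg/kg leaves litters largely intact and neurons readily countable.

For each arm, we will require n × L × r − 1.645 × s × √n ≥ 80, where n counts pregnant dams, L is 12, s is 3 and r is the proportion of pups retained. With r near one, eight dams give a lower bound of about 82 at roughly 95% assurance. The litter will be the unit of comparison.

The dose limit is approximate, so enrollment will proceed in balanced blocks. We will check first-block births against historical values, scoring total losses as zero. If births are low and labeling is strong, both arms will move toward 10 mg/kg. Normal litter sizes will not be interpreted as proof that labeled neurons are undamaged.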